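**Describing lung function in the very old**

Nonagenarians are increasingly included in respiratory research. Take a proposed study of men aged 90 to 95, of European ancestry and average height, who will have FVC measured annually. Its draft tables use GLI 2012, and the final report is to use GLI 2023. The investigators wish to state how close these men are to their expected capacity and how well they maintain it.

Compare both equations at the men's ages and heights before switching, and analyse with GLI 2012 Other, the four-group average, as well as GLI 2023. Examine predicted litres and yearly loss as a percentage of predicted FVC.

The familiar expectation that Europeans gain from a pooled reference fails here. After about 91 in men of average height, GLI 2023 predicts more than any 2012 group, so switching lowers their scores. It also expects relative decline to be around a quarter to a third slower. The final report should give level and annual change under GLI 2023 and Other in adjacent columns.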